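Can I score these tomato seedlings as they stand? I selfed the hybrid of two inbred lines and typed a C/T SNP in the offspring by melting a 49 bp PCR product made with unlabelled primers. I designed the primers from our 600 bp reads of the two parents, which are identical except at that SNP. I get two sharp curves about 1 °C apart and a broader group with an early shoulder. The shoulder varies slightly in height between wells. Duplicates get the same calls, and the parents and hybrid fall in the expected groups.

Best answer: Yes. Give each sharp curve the genotype of the parent it matches, and score the group with the shoulder as C/T.

A variable shoulder deserves a thought because of what can happen in diverse material. If one chromosome carries an extra variant beneath a primer, even near the 5' end, it may amplify late. Fewer heteroduplexes form, and the heterozygote starts to resemble the homozygote of the better matched allele. Distinct heterozygote shapes in such material are a reason to sequence the primer sites.

Your parental reads have already answered that question. Every seedling inherited this region from two lines that differ only at the target, and you took the primers from those same reads. Both alleles therefore offer identical binding sites. Slight spread within one group is consistent with ordinary differences between wells.

Normalise the curves as usual, check the derivative plots against the parent and hybrid controls, and repeat any weak or failed reactions. Then export your calls. You have no need for further sequencing or new primers.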